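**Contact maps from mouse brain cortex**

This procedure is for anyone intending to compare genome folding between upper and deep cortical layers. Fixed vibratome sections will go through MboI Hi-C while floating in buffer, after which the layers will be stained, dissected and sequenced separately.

Floating sections are customarily cut thick, which risks poor restriction digestion. In fixed mouse liver, that happens above about 10 µm, though cortex's cutoff might differ.

1. Fix in 1% paraformaldehyde for 4 h at 17°C to firm the tissue, then quench with glycine.
2. Section at 8–10 µm, because the thin-section protocol is known to work in cortex too.
3. Evaluate de-crosslinked MboI digests against undigested controls, because micrococcal nuclease passes even 50 µm liver sections.

Use 8–10 µm sections for every layer you compare.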